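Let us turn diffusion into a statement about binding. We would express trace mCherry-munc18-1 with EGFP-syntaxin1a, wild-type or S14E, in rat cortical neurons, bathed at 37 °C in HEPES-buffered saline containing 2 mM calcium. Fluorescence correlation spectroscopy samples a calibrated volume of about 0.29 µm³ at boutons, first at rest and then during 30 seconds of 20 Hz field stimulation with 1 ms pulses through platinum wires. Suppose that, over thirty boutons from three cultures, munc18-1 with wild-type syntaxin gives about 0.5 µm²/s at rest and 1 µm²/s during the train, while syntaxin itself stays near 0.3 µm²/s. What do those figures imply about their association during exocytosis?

A stable complex moves as one object. At rest, munc18-1 at 0.5 µm²/s is close to syntaxin at 0.3 and well below the several µm²/s roughly expected for a soluble protein, consistent with most being bound. During the train, the gap widens to about threefold.

Stimulation could alter apparent diffusion through heating, movement or optical changes. However, doubling diffusion thermally would take tens of degrees, and movement or a changed focal volume should also affect syntaxin, which stays steady. Syntaxin is a weaker control for the cytoplasm, but halving its viscosity is implausible, and would scarcely accelerate membrane-bound munc18-1 anyway.

Because the train always comes second, bleaching could also favour fast, newly arriving molecules. Steady syntaxin argues against general distortion, though it carries a different fluorophore. Mimicking the shift would require substantial loss of red signal, which the count traces and a sham train would expose.

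With reasonably stable counts, the figures imply that munc18-1 is largely associated with syntaxin at rest and that some dissociates, or spends less time bound, during exocytosis. A value of 1 µm²/s suggests partial release. It does not establish an exact bound fraction, timing relative to fusion, or any effect of S14E.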